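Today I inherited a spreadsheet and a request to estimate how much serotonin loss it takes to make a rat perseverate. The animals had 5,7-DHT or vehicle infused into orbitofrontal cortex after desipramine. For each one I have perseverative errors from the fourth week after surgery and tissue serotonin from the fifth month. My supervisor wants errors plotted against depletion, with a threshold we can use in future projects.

I cannot get that threshold from these samples. Orbitofrontal serotonin can be down about 80% three weeks after local infusion yet normal by three months, so my horizontal axis would misrepresent depletion during testing. I will keep the rats with normal values and compare errors by assigned treatment.

To estimate depletion, I need separate, identically infused rats and shams collected in week four, about 16 × (SD/expected early deficit)² + 1 each for 80% power at two-sided 0.05. Recovery is too poorly charted to calculate backward, so individual pairings require new rats assayed straight after testing.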